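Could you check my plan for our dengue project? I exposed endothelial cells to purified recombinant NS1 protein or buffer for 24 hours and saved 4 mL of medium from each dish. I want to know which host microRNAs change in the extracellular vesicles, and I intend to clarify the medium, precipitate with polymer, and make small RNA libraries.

Your plan is suitable. Extra preparation matters when infected cells release flavivirus particles, which join vesicles in the pellet and contribute their own RNA. In that setting, heating to 56°C with RNase A present opens the virions and destroys what they carry.

Your cells received only a purified protein, so there are no virions to remove, and heating would risk cargo for no benefit. Clarify the medium, precipitate according to the kit instructions, and extract the RNA. Handle the NS1 and buffer dishes side by side, then compare their libraries as usual.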